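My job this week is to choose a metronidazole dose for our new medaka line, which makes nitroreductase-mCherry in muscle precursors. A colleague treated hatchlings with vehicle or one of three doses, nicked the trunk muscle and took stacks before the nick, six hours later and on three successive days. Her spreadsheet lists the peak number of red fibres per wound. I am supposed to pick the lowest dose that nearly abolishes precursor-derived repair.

The peak count worries me, since an effective dose could generate red fibres of its own. Killing precursors frees their mCherry, and nicked fibres may soak it up with no fusion involved. I could end up rejecting a good dose for apparently leaving survivors. The vehicle fish would not warn me, as they lack the dying cells.

I will go back to the stacks and give each fibre a history. Anything red before the nick is old label. Anything that lights up by six hours, only at wounds in dosed fish, and later dims is probable uptake. I will tabulate both groups and remove them from the score. What I keep are fibres that acquire lasting colour when the vehicle fish do, which I expect at roughly one to two days.

I will choose the dose from that count, supported by a separate count of intact mononucleate precursors. The uptake explanation is an inference from zebrafish, so I will check that early, fading label in our medaka is missing from both vehicle wounds and undamaged myotomes.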